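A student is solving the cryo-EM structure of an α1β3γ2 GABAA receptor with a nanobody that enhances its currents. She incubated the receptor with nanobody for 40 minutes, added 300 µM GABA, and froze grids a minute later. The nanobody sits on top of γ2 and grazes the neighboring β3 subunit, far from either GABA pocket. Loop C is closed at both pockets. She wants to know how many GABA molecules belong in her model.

**1. What occupancy should she predict at each site?**

She should expect GABA at the untouched β3 subunit, but the pocket of the grazed β3 may be closed and empty. A potentiator favors the agonist-bound conformation, and even a small, distant contact can apparently tilt a subunit and shut the loop C lid it carries. Her nanobody had 40 minutes to do this before GABA arrived. A normally saturating concentration says little about a pocket that GABA cannot enter before freezing.

**2. How should she examine her map?**

She should list every subunit the nanobody touches and trace which lid each carries. After refining without symmetry, she should choose a contour that shows strong GABA density at the untouched site and inspect the other site at that level, checking that its side chains are comparably resolved. No ligand should be copied from a template.

She should measure tilt and lid closure separately, against agonist-bound and antagonist-bound references, ideally obtained with a silent binder. A backbone matching the agonist-bound reference cannot establish occupancy, because an empty closed pocket can match it too.

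**3. If one pocket looks empty, how can she learn why?**

She should prepare a matched sample with GABA first, recording all incubation times. If the pocket now fills, that supports kinetic exclusion. If it is empty in both orders, she should investigate competition, negative cooperativity and poor local resolution. Binding and washout measurements provide a cross-check, although tighter nanobody binding in GABA does not guarantee occupancy on the grid.

Evidence for this effect is thin, and missing density does not rule out low occupancy. Exclusion is also less likely if her nanobody dissociates quickly or the mixture reached equilibrium. She should treat it as a prediction to test and model only the GABA her density supports.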